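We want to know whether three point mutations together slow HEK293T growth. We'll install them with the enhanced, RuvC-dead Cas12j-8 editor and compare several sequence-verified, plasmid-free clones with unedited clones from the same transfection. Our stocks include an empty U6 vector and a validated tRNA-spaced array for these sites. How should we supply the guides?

Editing three loci raises fears of translocations, but your dead nuclease doesn't cut DNA. The tRNAs are more interesting, since they answer a need inferred from purified protein, and such needs can vanish in cells. Indeed, for unknown reasons, this editor uses plain three-spacer arrays in HEK293T cells about as well as single guides.

That would matter if you were minimising an insert or asking what releases the guides. You are measuring growth in clones whose genotype is confirmed and whose guide plasmid is gone. The tRNAs may well be redundant, but their redundancy can't change that comparison.

Use the validated array as it stands. Transfect it with the editor, isolate single cells, sequence all three sites, and grow the triple mutants alongside their unedited siblings.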